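Yeast size-control screens are meant to find genes that govern when a cell commits to dividing. They often score the volume a newborn gains before commitment. But gain depends on growth rate as well as waiting time, so a slow grower with normal timing seems to have lost a brake on division.

Network studies ask whether disease genes have unusual interaction patterns. These genes cluster in certain biological functions, which have distinctive patterns anyway, so comparison with random genes usually exaggerates what is special about disease. In both cases, a second quantity moves the score and is unevenly shared between groups.

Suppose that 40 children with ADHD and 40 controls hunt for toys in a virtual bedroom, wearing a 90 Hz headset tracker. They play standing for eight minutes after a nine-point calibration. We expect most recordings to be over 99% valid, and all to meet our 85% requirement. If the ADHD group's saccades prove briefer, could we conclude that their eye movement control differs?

Here too the groups may differ in something else that enters the score, namely how completely they are tracked.

| Case | Score | Claim | Second quantity |
|---|---|---|---|
| Yeast | Volume gain | Altered timing | Growth rate |
| Genes | Connectivity | Disease signature | Function |
| Children | Saccade duration | Altered eye control | Invalid samples |

A saccade covers about five samples, so a gap may split or shorten it. Restless children could thus appear to make briefer saccades, although this mechanism is untested.

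The conclusion would be premature, because even losses this small can undermine a difference. Confirm that the groups overlap in loss, fit `duration ~ group + age + sex`, and refit with percent invalid samples as a continuous covariate. Include it even if ADHD causes the loss, since that pathway can be recording error. Report both estimates with confidence intervals. Loss may also follow symptom severity, so describe a vanishing difference as inseparable from tracking quality, without declaring it an artifact.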